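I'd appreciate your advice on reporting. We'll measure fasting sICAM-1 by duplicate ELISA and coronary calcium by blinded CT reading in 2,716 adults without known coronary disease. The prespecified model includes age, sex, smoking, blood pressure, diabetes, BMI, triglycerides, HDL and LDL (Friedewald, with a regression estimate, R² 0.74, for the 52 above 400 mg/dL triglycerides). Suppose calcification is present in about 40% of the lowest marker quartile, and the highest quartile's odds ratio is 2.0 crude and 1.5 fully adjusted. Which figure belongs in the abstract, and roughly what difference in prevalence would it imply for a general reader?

The step I would check first is the LDL estimate, since an imperfectly measured covariate leaves some confounding behind. However, the regression applies to only 52 of 2,716 people, or 1.9%, and it captures about three quarters of the variation in LDL. Their triglycerides and HDL are also in the model. To erase an odds ratio of 1.5, the leftover error in that small group would need implausibly strong links to both sICAM-1 and calcium. Excluding them should barely move the estimate.

Those same samples may be lipemic, so I also considered what the lipid does in the ELISA well. It can scatter light or hinder antibody binding, and duplicates would share that bias. But fasting limits lipemia, sICAM-1 is assayed at substantial dilution, and the sample is washed away before the color is read. Any remaining error should move only a few people between quartiles.

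The larger risk is in the wording. With calcification this common, an odds ratio of 1.5 does not mean that it is 50% more prevalent. A prevalence of 40% corresponds to odds of 0.67, and multiplying by 1.5 gives odds of 1.0, or a prevalence of 50%. The crude ratio corresponds to about 57%, but that includes differences attributable to age, smoking and the other risk factors.

Put the prespecified, fully adjusted odds ratio of 1.5 in the abstract with its confidence interval, giving the crude 2.0 only as context. For a general reader, say that after accounting for standard risk factors, about 50 in 100 people with the highest sICAM-1 levels have coronary calcium, compared with 40 in 100 with the lowest. That is an association of roughly 10 percentage points, or a quarter higher in relative terms. The conversion is approximate, so use standardized prevalences from your model for the published figures.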